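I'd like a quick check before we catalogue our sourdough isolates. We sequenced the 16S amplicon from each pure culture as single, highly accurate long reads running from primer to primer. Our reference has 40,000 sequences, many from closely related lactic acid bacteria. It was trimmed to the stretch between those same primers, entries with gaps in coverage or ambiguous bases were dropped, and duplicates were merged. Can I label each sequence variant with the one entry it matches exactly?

Yes, you can. Exact matches become ambiguous when references differ only at bases the reads never reach. That is common with short amplicons and an unclustered database, where even six regions may leave more than half of the entries sharing their reads with another.

Your reads span every base of the trimmed references, and you have merged the duplicates. Any two entries therefore differ somewhere you have sequenced, however closely related they are. A full-length exact match can point to only one of them, so there is no allowance to make for indistinguishable entries.

Proceed in the normal way. Orient the reads, remove primers, filter for quality, denoise and remove chimeras. Then search each variant against the reference, requiring identity over the entire length of both sequences, and record the entry. List variants without an exact match as unmatched, with their nearest neighbour. Keep multiple well-supported variants from one isolate, since its gene copies can differ. The label identifies a 16S sequence, which separate strains may share.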